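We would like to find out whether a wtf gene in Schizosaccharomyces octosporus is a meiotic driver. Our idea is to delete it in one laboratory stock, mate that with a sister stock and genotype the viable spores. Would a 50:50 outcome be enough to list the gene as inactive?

No. In S. pombe, some supposedly isogenic stocks carry the spontaneous antidote-only allele wtf18-2, which lowers wtf13 transmission from nearly 90% to about 50% when both parents have it. Deleting it restores drive. Whether anything similar affects your species is unproven, but the same precaution is the place to start. Rank antidote-only paralogs by protein similarity to your gene's poison, and sequence the closest in both actual parents, watching for driver-like last exons. Remove any suspect from both, and check whether transmission rises. If it stays even, list the gene as unresolved.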